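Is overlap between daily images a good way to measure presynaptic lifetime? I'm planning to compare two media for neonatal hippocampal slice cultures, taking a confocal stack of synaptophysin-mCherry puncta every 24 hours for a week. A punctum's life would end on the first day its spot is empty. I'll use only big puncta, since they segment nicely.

**Best answer:** An empty spot could mean the punctum went elsewhere. Developing axons can contain puncta that move, split or merge in minutes, and being big doesn't guarantee staying still.

Check your youngest and oldest cultures in both media. Image twice a minute for half an hour, apply your overlap rule to the opening and closing stacks, and see whether the "lost" puncta actually survive in the movie. Trust daily overlap only if such mistakes remain negligible over several hours too. If they don't, compare net changes in count per volume, and study individual puncta with fast time-lapse imaging.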